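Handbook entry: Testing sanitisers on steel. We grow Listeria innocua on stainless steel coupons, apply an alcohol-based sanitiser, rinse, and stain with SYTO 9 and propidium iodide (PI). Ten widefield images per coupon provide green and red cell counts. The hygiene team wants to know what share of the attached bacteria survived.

1. Report green as a ceiling on survival and red as a floor on damage. SYTO 9 also binds the cell perimeter, where PI does not displace it, so damaged cells apparently emptied of nucleic acids still look green.
2. Reimage green cells at higher resolution, because widefield blurs rings into dots. Score hollow, PI-negative rings as damaged.
3. Withdraw both limits if red shells commonly surround green interiors, because extracellular staining biases counts the opposite way.
4. Check each sanitiser separately, since evidence for rings is mainly staphylococcal and differs between laboratories.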